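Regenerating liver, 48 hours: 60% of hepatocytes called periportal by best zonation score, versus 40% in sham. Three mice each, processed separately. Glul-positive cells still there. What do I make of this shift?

My best bet is that pericentral gene expression has weakened during regeneration, tipping midzonal cells into the periportal label. At 48 hours, mouse hepatocytes are near peak proliferation and many metabolic genes are turned down. Picking the best score turns small changes into large shifts, and Glul can persist because it marks only the cells nearest the central vein.

Plot the periportal and pericentral scores separately for each mouse. Lower Cyp2e1 and Cyp1a2 without higher Cyp2f2, Sds and Hal supports this explanation, especially if the extra calls are narrow wins in cycling cells. Periportal genes rising in more cells would suggest real expansion of that program.

Scoring may also contribute. Seurat and Scanpy match control genes poorly to highly expressed markers, giving each list an offset that can differ between separately scored mice. See whether the shift survives scoring hepatocytes from all six together with Adjusted Neighborhood Scoring (ANS), which matches controls more closely. It drops the most abundant markers, so check that enough remain.

Next consider recovery or batch effects, since perfusion quality and mitochondrial filtering can favor one zone. Check whether all three regenerating mice exceed all three shams, and compare depth, viability and the Glul-positive fraction before and after filtering. If you used CCl4 or acetaminophen, actual pericentral cell loss becomes the leading explanation, even with some Glul-positive survivors.

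I would put the pooled scores on a continuous zonation axis with cutoffs fixed from sham, allow an intermediate category, and compare pseudobulk expression with the mouse as the replicate. To settle it, stain sections for GS, CYP2E1 and E-cadherin, which shows zone widths without dissociation bias. Until then, describe it as a shift in zonation scores, and process sham and regenerating mice together next time.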